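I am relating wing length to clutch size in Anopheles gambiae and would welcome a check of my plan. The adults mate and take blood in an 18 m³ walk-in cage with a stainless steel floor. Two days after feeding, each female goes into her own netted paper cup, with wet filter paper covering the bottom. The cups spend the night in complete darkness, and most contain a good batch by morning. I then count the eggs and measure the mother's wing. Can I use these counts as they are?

Yes, you can use them as the number of eggs each female laid, and you can keep the nights dark.

Darkness causes trouble when females must locate a small dish in a large cage with a reflective floor. They then often lay on the metal, possibly taking it for water, and the dish total understates their output. In that setting, you would move the dish close to their shelter and keep a dim light aimed at it overnight.

What settles your case is that each female is inside a paper cup when she lays. She has no access to the steel, and the whole surface beneath her is the wet paper you will count. The floor of the cage where she mated and fed cannot take eggs from that cup, so there is no reason to add a lamp.

Carry on keeping the papers wet, count all the eggs in each cup, and pair each total with that female's wing length. Record females that laid nothing separately, then plot clutch size against wing length as you intended.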